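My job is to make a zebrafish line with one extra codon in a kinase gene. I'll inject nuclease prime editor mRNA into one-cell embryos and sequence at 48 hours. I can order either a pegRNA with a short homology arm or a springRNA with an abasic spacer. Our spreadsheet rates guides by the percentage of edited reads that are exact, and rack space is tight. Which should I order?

Before trusting that spreadsheet, I should ask whether its reference is the same for both candidates. If the reference shifts, I'll attribute its movement to the thing I care about. Exon arrays have this trouble: each exon is judged against its whole gene, and an algorithm that exaggerates the gene's rise makes an ordinary exon look skipped.

My reference would be all edited reads. The spacer stops the editor copying on into the scaffold, which takes a class of bad edits out of that count. The springRNA would be flattered, and I might fill the rack with fish that seldom carry the codon.

Could those prevented errors become exact insertions? Arithmetic can't tell me. The spacer does bring that benefit in cultured human cells, but in embryos there is no detectable gain, whereas an arm gives several times the yield. I'll order the pegRNA, end-protected, with a 13 nt arm and a 10–13 nt primer-binding site, and incubate at 32°C. Since the evidence covers few loci, I'll sequence ten embryos separately and allot rack space from a new column, exact reads divided by total reads.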